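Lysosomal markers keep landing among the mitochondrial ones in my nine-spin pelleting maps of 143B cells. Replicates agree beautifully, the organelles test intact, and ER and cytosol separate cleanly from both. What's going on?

Most likely you've reached the resolution limit of pelleting, for which this can be one of the hardest pairs. Lysosomes and mitochondria overlap in sedimentation rate, so both come down largely in the same early spins, roughly 3,000 to 12,000 g. That would give you exactly this reproducible overlap with intact organelles, and more replicates won't fix it.

How much they overlap varies between cells and labs, so first plot the marker profiles across all nine pellets, using LAMP1, LAMP2 and cathepsin D against citrate synthase and SDHA. If there's a consistent offset, the separation may just be hidden in your plot, so inspect the third and fourth components and the classifier's cross-validation results. If both drop mostly into one or two pellets, add steps there, for example at 2,000, 4,000, 6,000 and 8,000 g, and merge some late spins to save channels.

If the profiles are essentially identical, separate by density, which is what I'd try next anyway. Pool the material pelleting between 1,000 and 20,000 g, resuspend gently, and run it on an isotonic 10–30% iodixanol gradient at about 100,000 g for three hours. Lysosomes should generally band lighter than mitochondria. Collect 12 to 16 fractions and blot a pilot before committing to mass spectrometry. You can then analyse those profiles together with your pelleting data, keeping the ER and cytosol resolution you already have. Percoll is a good alternative if the peaks stay close, with dense lysosomes running below mitochondria, though it needs removing afterwards.

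Clumping is a less likely contributor, but check a resuspended pellet under the microscope. If you see aggregates, use a more dilute homogenate in low-salt sucrose buffer with 1 mM EDTA. I wouldn't invoke mitophagy or organelle contacts unless imaging shows substantial colocalisation, as they rarely explain a whole marker set moving.

If you mainly need a lysosomal protein list, LysoIP with TMEM192-3xHA and an untagged control is the more direct route. Meanwhile, report the overlapping proteins as unresolved between the two compartments.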